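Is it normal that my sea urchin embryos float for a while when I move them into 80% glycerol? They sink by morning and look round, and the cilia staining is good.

Yes, that's normal. The embryos arrive full of watery buffer, which is much less dense than 80% glycerol, so they float until the glycerol has exchanged into them. Sinking by morning is a handy sign that they have equilibrated, and since they're round with good cilia staining, there's nothing you need to change.

When you mount them:

1. Collect them from the bottom with a cut tip, pipetting slowly because the glycerol is viscous.
2. Support the coverslip with clay feet or double-sided tape thick enough to keep them round.
3. Seal the edges and store the slides flat in the dark at 4 °C.

If you ever need to image the same day, or a more delicate stage crumples, take them through 30% and 50% glycerol for about 15 to 20 minutes each before the 80%. Let them settle before each change, since floating embryos are easy to pipette away.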